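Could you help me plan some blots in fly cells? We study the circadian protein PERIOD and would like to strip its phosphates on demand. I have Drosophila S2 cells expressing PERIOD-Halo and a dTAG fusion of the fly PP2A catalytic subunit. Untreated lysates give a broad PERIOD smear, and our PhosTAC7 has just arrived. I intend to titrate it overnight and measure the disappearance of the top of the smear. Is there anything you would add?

Measure the entire smear, since its top will also disappear if you are losing PERIOD. Chloroalkane bridges such as PhosTAC7 can deplete a Halo fusion without detectably dephosphorylating it. The transcription factor TFEB is susceptible, although other substrates reportedly respond properly. I cannot predict PERIOD's behaviour in fly cells, so test it this way.

1. Express PERIOD-Halo with matched amounts of active phosphatase, a catalytically dead version, or dTAG alone, and titrate the compound in each.
2. Divide whole-smear intensity by a loading control to track abundance. Judge mobility separately against lysate treated with lambda phosphatase.
3. Believe a downshift only if it needs both compound and working enzyme. Dose-dependent fading across all three cultures means depletion.
4. If you get fading alone, keep the enzyme and try PERIOD-bromoTAG with the non-covalent bridge BDPIC. That exchange allows dTAG-PPP2CA to dephosphorylate TFEB quickly, but your target needs its own round of controls.
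5. Once something works, verify bridging by co-immunoprecipitation and by competition with a 10- to 100-fold excess of a non-degrading tag ligand.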